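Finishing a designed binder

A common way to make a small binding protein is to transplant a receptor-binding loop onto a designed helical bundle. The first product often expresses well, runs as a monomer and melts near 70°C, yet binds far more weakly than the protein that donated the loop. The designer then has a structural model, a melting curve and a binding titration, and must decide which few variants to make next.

Make single-disulfide variants at three locations: near the graft junctions, between the motif and another helix, and, above all, between the far ends of the two motif-bearing helices. Measure each variant's binding alongside the parent, and choose by affinity and off-rate.

Crosslinking only near the motif can miss the best variant. Heat-resistant bundles may still have splayed helices, and because helices are stiff, tying their far ends could reposition the motif. Affinity can improve more than tenfold, beating nearer crosslinks. The evidence is limited and the mechanism inferred, so let your measurements decide.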